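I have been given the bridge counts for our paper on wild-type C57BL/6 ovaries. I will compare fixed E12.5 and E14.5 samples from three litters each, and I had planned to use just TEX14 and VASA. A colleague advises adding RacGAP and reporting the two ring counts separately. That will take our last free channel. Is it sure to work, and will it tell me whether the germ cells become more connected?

Yes, it will show how much my age comparison depends on the marker, and that justifies the channel. Without it I would see TEX14 rings per germ cell go up and be tempted to write that connectivity grows. TEX14 is on only about half of RacGAP rings at E12.5, compared with about 90% at E14.5, and RacGAP rings per germ cell do not increase. This is established for my strain, my ages and fixed tissue.

It will not settle connectivity. Nobody has validated this method against a direct measure of that, so I cannot promote RacGAP to the right answer. The RacGAP-only rings may be young bridges, making the TEX14 rise a matter of maturation. They may instead be midbodies that disappear when division stops, in which case lasting connections could really be increasing. Both counts are worth having either way.

Here is what I will do.

1. I will co-stain all ovaries for RacGAP, TEX14 and VASA and image them with the same settings at 0.5 µm z-steps.
2. I will decide how to score partial TEX14 labeling before opening the images, then keep to that rule.
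3. In three optical sections 10 µm apart, I will count germ cells, RacGAP rings and TEX14 rings independently, taking only rings between germ cells. I must not demand both markers, since that would halve the early count all over again.
4. For each ovary, I will divide both ring totals by germ-cell number and work out what share of RacGAP rings carry TEX14.
5. I will look for shares near half and 90%. If either is well off, I will revisit staining and staging first, because a dim RacGAP signal can make the markers seem to agree.

I am taking the advice. The paper will give both counts and the share, use the term "RacGAP-only rings," and make no connectivity claim from either count alone.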